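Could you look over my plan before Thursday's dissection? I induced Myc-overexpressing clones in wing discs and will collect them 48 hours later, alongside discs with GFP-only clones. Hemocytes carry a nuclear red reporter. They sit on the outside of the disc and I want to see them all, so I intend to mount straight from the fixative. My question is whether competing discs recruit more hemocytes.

You could wrongly conclude that nothing is recruited, because a variable load of loose hemocytes inflates unwashed controls. Recruited cells seem to hold tighter, so greater loss from controls is the signal you want.

After fixation, try three or four gently rotated 10-minute washes in PBS with 0.1% Tween-20. Rough washing strips both genotypes. Other labs have had mixed results, so first count controls and known recruiting discs after zero through five washes. Choose where controls become uniformly low while positives keep cells, then use that schedule unchanged on new larvae.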